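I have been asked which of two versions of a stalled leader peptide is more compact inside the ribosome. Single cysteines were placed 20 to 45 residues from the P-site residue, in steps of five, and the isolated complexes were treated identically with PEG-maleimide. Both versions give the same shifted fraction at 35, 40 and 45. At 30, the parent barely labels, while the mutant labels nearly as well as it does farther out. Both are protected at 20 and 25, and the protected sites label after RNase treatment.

Can I take less labelling to mean deeper burial? That reading fails when cysteines outside the tunnel level off at different values in different constructs, because an extended chain with a low plateau can then look buried. Here, positions 35, 40 and 45 show one shared plateau, so dividing by it would change nothing about the comparison.

I will compare the shifted fractions directly. The parent still shelters residue 30 and the mutant exposes it, so the parent fits more residues into the tunnel. I will report it as the more compact.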